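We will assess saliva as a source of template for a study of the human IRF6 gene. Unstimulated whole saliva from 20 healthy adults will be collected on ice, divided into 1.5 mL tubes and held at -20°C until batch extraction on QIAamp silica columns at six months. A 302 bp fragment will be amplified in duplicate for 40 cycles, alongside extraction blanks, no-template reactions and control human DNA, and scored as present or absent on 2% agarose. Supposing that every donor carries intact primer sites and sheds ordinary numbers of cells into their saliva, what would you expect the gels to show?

The natural expectation is a single 302 bp band from every donor, or very nearly so. Whole saliva contains plenty of epithelial cells and leukocytes, and 1.5 mL ordinarily yields micrograms of DNA. Part of that is bacterial, but human-specific primers should ignore it, and the silica column removes most of the mucins and other inhibitors.

The thing that could undo this is six months at -20°C without a preservative, since saliva contains nucleases and bacteria. To produce false negatives, however, storage would have to destroy almost every amplifiable copy. Even 10 ng of human DNA supplies roughly 3,000 copies, and 40 cycles can give a visible band from a few dozen. Collection on ice limits early digestion, freezing largely halts bacterial growth and greatly slows nucleases, and the samples are thawed only for extraction. Some loss of yield and some fragmentation are plausible, but DNA broken into pieces of a few kilobases still carries mostly intact 302 bp targets. Even a tenfold loss would be unlikely to alter a present-or-absent score.

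The straightforward expectation therefore holds. The gels should show the 302 bp product in both duplicates for all or nearly all 20 donors and in the control DNA, with no such band in the extraction blanks or no-template reactions. Brightness may vary, and faint primer-dimer may appear near the bottom, but saliva stored this way is an adequate template for this assay.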